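Can a standard buffer hide the difference you came to measure? In mass spectrometry it can. Ammonium acetate slows enzymatic iron-sulfur cluster assembly, possibly through competition for iron or an enzyme site, and that bottleneck could obscure differences between protein variants. Giving every sample the same concentrated ingredient doesn't make it neutral, because small chemical effects grow with abundance.

Users of our fungal service should consider the following request.

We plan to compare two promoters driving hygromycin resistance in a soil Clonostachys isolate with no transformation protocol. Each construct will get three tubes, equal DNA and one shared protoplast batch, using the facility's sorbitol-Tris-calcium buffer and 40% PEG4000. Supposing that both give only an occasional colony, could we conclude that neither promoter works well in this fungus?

That conclusion would be premature. Our sorbitol occupies acetate's position, and the promoters are the variants. If the shared buffer holds transformation near zero, good and bad constructs will look alike, and you could discard both needlessly.

We can't assume a common mechanism, but fungal transformation can depend almost entirely on the sugar. Ilyonectria barely transforms in sorbitol or sucrose, yet does so in 200 g/L mannitol with 40% PEG4000. The evidence covers only two species, and many fungi do well in sorbitol.

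Before comparing promoters, ask us to cross these three sugars with 20%, 40% and 60% PEG in triplicate, using one construct, one protoplast batch and one plating medium. Include mannitol even though it needs warming to dissolve. If the buffer is limiting, another combination should raise the count. Choose on transformants, since regeneration can favour the wrong sugar, and compare your promoters in that combination.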